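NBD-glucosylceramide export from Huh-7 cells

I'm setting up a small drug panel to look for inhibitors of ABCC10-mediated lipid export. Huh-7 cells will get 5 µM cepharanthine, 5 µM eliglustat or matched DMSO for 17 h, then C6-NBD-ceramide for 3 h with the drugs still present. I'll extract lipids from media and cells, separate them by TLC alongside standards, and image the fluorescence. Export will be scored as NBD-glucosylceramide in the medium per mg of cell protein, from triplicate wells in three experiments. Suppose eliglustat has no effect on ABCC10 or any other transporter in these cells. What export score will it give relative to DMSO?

At first sight, a drug that leaves every transporter alone should give about the same export score as DMSO. That assumes, however, that treated and control cells have the same amount of NBD-glucosylceramide available to export.

You are supplying NBD-ceramide, which the cells must first convert using glucosylceramide synthase, and eliglustat is a potent inhibitor of that enzyme. It acts at roughly tens of nanomolar, so 5 µM is on the order of a hundred times the half-inhibitory concentration. With 17 hours of pretreatment and the drug present throughout labelling, very little NBD-glucosylceramide will be made. Dividing by cell protein corrects for the amount of cell material, but does nothing about the missing product.

Your TLC plates should show this directly. The NBD-glucosylceramide band will be faint or absent in both cells and medium, while NBD-sphingomyelin should persist and may increase. A true export inhibitor would lower the band in the medium while leaving it intact or increased in the cells.

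To separate these effects across the panel, report total NBD-glucosylceramide in cells plus medium, and score export as the fraction of that total in the medium. For eliglustat, the bands may be too faint to give a meaningful fraction, so treat it as a control for blocked synthesis.

Eliglustat will score far below DMSO, probably close to background, and will look like a strong export inhibitor even though transport is untouched.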